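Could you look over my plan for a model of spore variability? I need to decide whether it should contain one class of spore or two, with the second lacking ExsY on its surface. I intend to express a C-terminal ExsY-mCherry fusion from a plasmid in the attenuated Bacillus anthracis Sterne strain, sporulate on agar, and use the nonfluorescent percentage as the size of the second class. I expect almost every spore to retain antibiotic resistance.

Change the construct before you fit anything. This plasmid-borne fusion leaves some spores dark, often a substantial share in bench experience, even when nearly all are resistant. Your model could turn that labeling failure into a second biological class. Resistance only shows that a viable spore carries the marker, whereas its label depends on the mother cell. The cause of the darkness is unknown, but you can avoid much of it.

1. Integrate ExsY-mCherry in single copy at amyS, the neutral amylase locus. This is the change that matters most. Expect dimmer spores, with roughly nine in ten or more labeled.

2. Retain the exsY promoter and ribosome binding site. Borrowing these from a related gene can give your protein its relative's localization pattern.

3. Test the fusion in an exsY deletion mutant, with untagged exsY as the control. Even an integrated fusion can sit alongside the native protein without being able to replace it.

4. Grow untagged spores in parallel and image them with identical settings to establish the fluorescence threshold.

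5. Choose a few hundred spores in brightfield before viewing fluorescence, so that dark ones have an equal chance of being counted.

6. Calculate the labeled fraction p among n spores and its standard error, sqrt(p(1 − p)/n). Repeat with independent preparations, and carry the variation between them into your model.

Should you later add a second color, a tandem insert with a terminator between the genes is a workable arrangement. Your present question needs only one.

Bear in mind that a small dark remainder is compatible with ordinary labeling by the integrated construct and does not, by itself, show that native ExsY is absent. Use the plasmid for a bright preview of location, and base the model on counts from the integrated strain.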